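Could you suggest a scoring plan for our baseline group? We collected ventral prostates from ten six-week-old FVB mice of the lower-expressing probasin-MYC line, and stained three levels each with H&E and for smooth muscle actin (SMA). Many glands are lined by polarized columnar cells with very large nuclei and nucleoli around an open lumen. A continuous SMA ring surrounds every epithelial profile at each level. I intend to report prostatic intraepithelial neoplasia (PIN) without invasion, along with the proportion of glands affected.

Your reading is sound, and the slides you have are enough.

SMA becomes misleading in this model when cribriform lesions lose their muscle coat while still holding on to basal cells. A bare gland can then be mistaken for carcinoma, and keratin 5 or p63 is needed to decide what it is. In your sections, however, all the epithelium sits inside continuous muscle. There are no bare glands or stromal nests for a basal stain to resolve, so proceed with ordinary scoring.

1. Write down the counting rules first. Decide what counts as one gland profile and how to handle partly affected, folded or torn profiles. Then code the slides so that the reader does not know the animal.

2. On H&E, classify each profile as benign or PIN. Call PIN where columnar cells have enlarged nuclei and nucleoli while keeping their polarity and an open lumen. Striking nucleoli are typical of this stage and are no reason to raise the grade.

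3. Match each profile to the SMA slide and enter the intact sheath on the score sheet. This documents the observation behind your statement about invasion.

4. For each mouse, divide the number of PIN profiles by the number of evaluable profiles across the three levels. Summarize those ten proportions, treating the mouse as the experimental unit, because several profiles may belong to one winding duct.

5. Have a second reader score a few coded slides, and settle any disagreement about where benign epithelium ends and PIN begins.

6. Compare the outcome with the expected course. This line has ventral PIN by four weeks, occasional cribriform lesions from eight weeks, and microinvasion at around a year. PIN alone at six weeks fits well.

Report the proportion affected and state that no invasion was identified in the levels examined.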